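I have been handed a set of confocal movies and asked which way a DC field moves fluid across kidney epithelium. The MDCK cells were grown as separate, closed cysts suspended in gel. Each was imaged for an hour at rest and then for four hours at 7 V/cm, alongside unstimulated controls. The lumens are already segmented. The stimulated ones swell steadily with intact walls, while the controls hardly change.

I should divide each lumen's volume by its baseline, compare with the controls, and report the extra swelling as net inward transport. Volume can mislead when a dome is attached to a monolayer, because the field makes that sheet migrate, probably damaging the rim and letting fluid escape. In that case I would have to stall migration before trusting even the sign. These cysts sit separately in gel, with no surrounding sheet and no rim to pull on. I need no migration inhibitor and can go ahead with the volumes I have.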